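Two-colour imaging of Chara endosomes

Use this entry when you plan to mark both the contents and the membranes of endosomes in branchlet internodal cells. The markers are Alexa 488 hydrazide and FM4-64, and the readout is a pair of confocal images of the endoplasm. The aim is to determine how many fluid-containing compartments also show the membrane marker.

1. Combine the dyes in chilled medium at 2 mM Alexa 488 hydrazide and 10 µM FM4-64. A shared bath gives both the same exposure period.

2. Incubate the cells in it for 45 minutes on ice. This step and the chase largely decide the result. Do not substitute ten minutes on the bench and a 20 to 30 minute chase, because more than four in ten Alexa-positive endosomes then lack detectable FM4-64, giving the appearance of cargo sorting.

3. Wash, and chase at room temperature for about 40 minutes. The wait is necessary because Alexa puncta are absent from the cytoplasm on ice and accumulate once the cells warm up.

4. Image the endoplasm and score each Alexa punctum for FM4-64. Expect more than nine in ten to be positive. Use Alexa puncta as the denominator, since the question concerns compartments that hold fluid.

5. Record that proportion apart from any correlation coefficient. Two dyes can occupy the same endosomes without their brightness rising and falling together, so a middling coefficient does not mean the staining failed.

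6. Describe the whole schedule in your methods, without assigning a mechanism. The wall may hold the dyes for different times, but that is unproven. The longer loading and chase could also account for the gain by making weak FM4-64 signals visible.

7. If a claim will rest on single-labelled endosomes, add a 10 minute warm pulse and a 45 minute warm load in parallel. Match the wash, chase and microscope settings to the cold sample, and tally both single-labelled classes in every cell. This separates duration from temperature, which matters because chilling might itself change trafficking and conceal real sorting.

8. When only short warm pulse images are available, leave sorting and separate uptake routes out of the conclusions. Those images cannot establish either, so repeat the labelling from step 1.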